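A measurement may need only a small part of a specimen, and that part can outlast a treatment that ruins the rest.

Alkali separates DNA strands, so it seems a hopeless way to extract bacterial DNA for a sequencing method that needs them paired. Yet some alkaline extracts sequence well after clean-up. Enough usable DNA persists or re-forms, by an unknown route.

Formalin reacts with amino groups, so it might be expected to make an amino-rich bacterial capsule unrecognisable to antibodies. Yet polyclonal antibodies can still bind strongly. In both cases, a reasonable chemical argument underestimates what remains.

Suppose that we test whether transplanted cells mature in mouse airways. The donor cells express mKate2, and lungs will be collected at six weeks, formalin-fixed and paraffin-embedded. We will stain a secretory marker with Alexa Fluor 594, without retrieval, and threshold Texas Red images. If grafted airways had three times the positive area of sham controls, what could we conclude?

Crediting all that area to the stain assumes that processing erased an earlier signal, which it may have spared. The cases match in pattern, though not in chemistry.

| Treatment | Presumed lost | Still possible |
|---|---|---|
| Alkali | Paired DNA | Sequencing |
| Formalin | Capsule epitopes | Antibody binding |
| Paraffin processing | Donor fluorescence | Red emission |

Here survival is a nuisance. Only grafted lungs contain the reporter, so even immature donor cells could produce the increase.

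We could not yet conclude that they had matured. Native mKate2 can remain visible through Texas Red filters after fixation, embedding and dewaxing, and should be expected to inflate Alexa Fluor 594 area. Compare DAPI-only grafted and sham sections at identical settings. Then stain fresh sections with Alexa Fluor 647, checking that an unstained graft contributes almost no area in that channel.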